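Anyone measuring the cell metabolite 5PP-IP4 would assume that the chromatographic peak matching their standard is all 5PP-IP4. I read, though, that part of it survives removal of the enzymes that make the compound. Something unidentified probably elutes there too, inflating the estimate.

My other reading concerned leaves engineered to make the drug precursor taxadiene. Adding an upstream enzyme can seem to improve yield, when it really raises a native compound with nearly the same retention time and the same main ions. Both measurements credit everything at one address to the best-known resident.

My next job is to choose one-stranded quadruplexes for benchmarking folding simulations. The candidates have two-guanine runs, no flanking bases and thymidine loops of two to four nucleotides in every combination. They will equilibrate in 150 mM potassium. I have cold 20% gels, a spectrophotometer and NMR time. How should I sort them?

Gels tempt me, but I would be sorting by address as well, and shape can mimic a difference in mass. My best-known resident is the dimer, behind the unfolded strand. Its neighbour is a monomeric chair, slowed that much just by its anticlockwise loops. Keeping only fast bands could strip a whole topology from my benchmark.

I have no enzyme to omit, so I need properties that depend on association. I'll record heating and cooling at 295 nm and 0.2°C per minute, treating hysteresis as a sign of multimers. For a two-tetrad monomer, I'll want eight imino peaks, several above 12.0 ppm, all vanishing at once in D2O. With mixtures, I'll lower DNA and potassium tenfold in turn and assign the peaks that gain share to monomers. Each verdict gets its concentration attached, because a candidate that associates at 400 µM may be essentially monomeric at 8 µM.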